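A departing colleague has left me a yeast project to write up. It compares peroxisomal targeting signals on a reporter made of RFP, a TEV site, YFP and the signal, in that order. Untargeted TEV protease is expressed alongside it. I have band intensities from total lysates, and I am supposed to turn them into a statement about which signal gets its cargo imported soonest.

What catches my eye is that peroxisomes import folded proteins, passengers included. TEV probably travels in on the reporter and cleaves inside, so similar bands could mask tenfold differences in early import. That mechanism is unproven, but I can check the bands by imaging, since RFP stays cytosolic when cleavage beats import. At matched reporter and protease levels, I will measure B, background-corrected mean RFP in YFP puncta over that in cytosol. I will rank signals by the approximate fraction imported first, Bv/(Bv + 1 − v), with peroxisomal volume fraction v near 0.0085.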